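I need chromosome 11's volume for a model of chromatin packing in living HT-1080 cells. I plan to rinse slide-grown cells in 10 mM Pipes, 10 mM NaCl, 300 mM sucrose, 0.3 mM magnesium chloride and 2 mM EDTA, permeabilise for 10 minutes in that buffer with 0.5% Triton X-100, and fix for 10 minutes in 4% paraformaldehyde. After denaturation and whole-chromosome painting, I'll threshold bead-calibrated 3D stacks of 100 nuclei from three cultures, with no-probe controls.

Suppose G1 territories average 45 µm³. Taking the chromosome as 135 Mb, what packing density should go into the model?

Your buffer has 2 mM EDTA against only 0.3 mM magnesium, with just 10 mM NaCl. Once Triton opens the cells, the chromatin spends ten minutes with almost no free divalent cations and very little salt. It will decondense and swell, and paraformaldehyde will then fix that state. Sucrose cannot replace the lost charge screening, and neither beads nor no-probe controls will reveal the swelling.

The arithmetic gives 135/45 = 3 Mb/µm³, but that describes the swollen preparation and should not go into a living-cell model. At that density, even a diploid genome would need about 2,100 µm³, against a rough 500–1,000 µm³ for a typical cultured-cell nucleus. The living density could well be twofold or more higher, though these data cannot supply a correction factor.

Fix intact cells in isotonic buffer before permeabilising, then perform 3D FISH without drying them. Compare nuclear volumes in live G1 cells and after hybridisation to check preservation, and divide 135 Mb by the new territory volume.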